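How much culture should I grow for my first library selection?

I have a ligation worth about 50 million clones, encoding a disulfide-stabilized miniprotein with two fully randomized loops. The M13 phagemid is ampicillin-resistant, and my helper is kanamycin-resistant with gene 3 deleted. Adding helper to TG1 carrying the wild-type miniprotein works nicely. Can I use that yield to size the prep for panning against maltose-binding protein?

The wild-type yield could overestimate your library's by orders of magnitude, so settle the production strain before the volume. Particles encoding harmful variants may enter other TG1 cells through their F pili and depress the whole culture. You can shut that route by making phage in F-negative cells with a resident helper plasmid.

First, put your helper DNA into DH5alpha and make an electrocompetent batch. You cannot simply infect this strain with helper. Separately, electroporate your ligation into TG1, expand it helper-free and do a pooled plasmid prep.

Now electroporate that DNA into your DH5alpha batch. Aim for 150 million transformants. Assuming even abundance, the surviving fraction is 1 − exp(−T/N), where T counts transformants and N counts clones, so you should keep roughly 95%. Count them, since this is where you could lose diversity.

Give the cells their recovery period, then shake overnight at 32°C in a non-baffled flask with ampicillin at 50 µg/mL and kanamycin at 70 µg/mL. Remove the cells by centrifugation and titer on TG1. You want 10^10 to 10^11 cfu/mL on ampicillin, with less than a thousandth as many on kanamycin, which detects packaged helper.

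As for volume, copies per clone equal titer × volume / N, so 2.5 mL of supernatant gives you 500 to 5,000. Just buffer and block it. You can leave out PEG precipitation and its possible aggregates. Between rounds, infect TG1 with the eluate, prep the plasmid and repeat the electroporation.

Support for this approach is limited, and the mechanism isn't established. Try small superinfections of wild type, library and a half-and-half mix. A mix giving far below half the wild-type yield points to suppression by the library. If the library itself yields well, keep your existing protocol. Either way, sequence before and after packaging, and don't treat titer as proof of folded, displayed protein.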